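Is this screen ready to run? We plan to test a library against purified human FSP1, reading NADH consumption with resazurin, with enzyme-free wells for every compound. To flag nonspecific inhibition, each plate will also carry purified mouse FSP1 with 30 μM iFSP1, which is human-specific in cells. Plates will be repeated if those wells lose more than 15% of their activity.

Best answer: Compound absorbance is the familiar hazard, but your enzyme-free wells cover it. What isn't established is your negative control, whose inactivity comes from a different experimental system. A species that escapes a drug in cells may merely be less sensitive once its enzyme is purified, so a strong dose can make a healthy assay look faulty.

You would end up repeating essentially every plate. In this assay, iFSP1 inhibits mouse FSP1 with an IC50 around 13 μM, versus 0.33 μM for human, and why it does so is an open question. Your control should lose about 70%.

Run dose-response curves for both enzymes in the screening buffer, at the screening substrate concentrations. Move the selectivity control to about 2 μM, where mouse should keep roughly 86% of its activity and human 14%. Even there, your 15% cutoff would fail many good plates, so replace it with limits drawn from those curves and from independent runs.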